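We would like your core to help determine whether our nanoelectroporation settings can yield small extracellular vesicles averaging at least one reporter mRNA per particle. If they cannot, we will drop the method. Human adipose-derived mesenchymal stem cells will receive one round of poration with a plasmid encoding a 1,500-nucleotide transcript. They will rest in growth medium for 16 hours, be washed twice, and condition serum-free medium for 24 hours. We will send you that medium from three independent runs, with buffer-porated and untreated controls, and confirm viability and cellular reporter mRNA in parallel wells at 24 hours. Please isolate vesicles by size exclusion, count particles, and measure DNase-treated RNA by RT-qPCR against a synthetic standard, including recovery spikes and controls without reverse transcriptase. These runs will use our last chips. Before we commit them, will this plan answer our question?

An average of one transcript per particle is a ratio, and the proposed measurements protect it reasonably well. Leftover plasmid could masquerade as message, but DNase treatment and reactions without reverse transcriptase address that. Recovery spikes will expose extraction losses. Two washes, serum-free conditioning and size exclusion should limit foreign particles, and the control cultures will show the remaining background. Counting error would matter mainly if the answer fell close to one.

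The larger issue is which vesicles reach the core. Poration delivers plasmid, but it also injures the membrane and admits calcium, which stimulates vesicle release. Plasmid transcription can begin within hours. The period when abundant new message coincides with heightened secretion could therefore fall largely within the 16-hour rest, and everything released then is washed away.

Would those early vesicles actually be richer in message? Not necessarily, since particles shed before transcripts accumulate would be empty and lower the average. Sustained expression could even favour the later harvest. But if loading depends on the transient response to injury, the medium from hours 16 to 40 will hold mostly ordinary, poorly loaded vesicles. Nothing supplied distinguishes these possibilities. Healthy cells containing reporter mRNA at 24 hours would be compatible with both, because expression does not establish export.

A result well above one would thus answer the question, whereas a low result would describe only the late harvest. The group could abandon a working method after discarding its best product, with no chips left to find out.

The collection should change before the runs begin. Let all groups recover in particle-depleted growth medium, collect and replace it at about 8 hours, collect again at 16, and then continue as planned. Assay the three harvests separately so that a poor interval cannot hide a good one, and process unused recovery medium as a particle blank. Whether any harvest will reach the target is uncertain, but failure in all three would be sound grounds for dropping these settings.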